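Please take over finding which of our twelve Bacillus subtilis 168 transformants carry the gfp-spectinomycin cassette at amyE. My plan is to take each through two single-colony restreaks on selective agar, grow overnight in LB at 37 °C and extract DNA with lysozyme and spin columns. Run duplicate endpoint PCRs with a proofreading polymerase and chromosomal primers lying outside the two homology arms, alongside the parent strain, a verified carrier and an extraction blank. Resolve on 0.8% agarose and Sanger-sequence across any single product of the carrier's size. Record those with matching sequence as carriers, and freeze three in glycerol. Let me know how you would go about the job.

Spectinomycin resistance alone could come from the intended double crossover, a single crossover that brings in the whole plasmid, integration elsewhere or a spontaneous mutation. What matters is whether the PCR separates these outcomes.

With primers outside both homology arms, a correct replacement should give the carrier-sized product, while an ectopic insertion or resistant mutant should give the parental one. A single crossover at amyE places the entire vector and duplicated homology between the primers, giving a much longer product or none. Because a carrier is called only from a positive band with matching sequence, failed amplification could cost a candidate but is unlikely to admit a wrong one.

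Unequal amplification deserves thought, since the parental product will usually be shorter and amplify more readily. In a mixed culture, however, that bias helps expose residual parental cells, and two selective restreaks already make mixtures unlikely. The verified carrier shows that the extraction and cycling can deliver the cassette-containing product. Overnight growth without selection is also of little concern, because a double-crossover insertion is normally stable.

Contamination with carrier DNA could yield a convincing sequence, but widespread contamination should appear in the blank, and a contaminated parental-type sample should still show its own band. Leftover donor plasmid lacks the outside primer sites. A starch plate would report only loss of amylase, which adds little once the locus has been amplified and sequenced. Fluorescence addresses expression, which is a separate question from carriage.

The job should go ahead as planned: restreak, extract, amplify alongside the three controls, sequence the single products of the carrier's size and freeze three matching clones. The risk of a false carrier call is low, and there is good reason to be confident in clones that meet these criteria.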